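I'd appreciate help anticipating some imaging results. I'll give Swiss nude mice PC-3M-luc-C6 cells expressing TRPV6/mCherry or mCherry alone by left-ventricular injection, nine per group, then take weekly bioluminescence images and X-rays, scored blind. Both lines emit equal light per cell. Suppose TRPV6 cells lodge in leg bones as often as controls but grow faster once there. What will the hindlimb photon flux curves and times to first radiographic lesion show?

Let's write hindlimb flux as cells lodged, times light per cell, times exponential growth. We have made the first two terms equal, so only the growth rate separates the groups.

Could a misplaced injection fool us? Cells spilled around the heart or trapped in the lungs can grow into bright tumours, but these sit centimetres from the knees, and tissue scatters light over millimetres. They would have to be overwhelmingly bright to contaminate a hindlimb region, and they could not produce a tibial lesion on X-ray. We can spot failed injections by imaging immediately for body-wide signal, and shield the chest later if needed. They would mainly cost us animals.

We should also expect large lesions to become hypoxic, which reduces light per cell, so we compare slopes before the curves flatten.

We should therefore see both groups start alike, perhaps dipping below detection as most injected cells die, and then diverge, with TRPV6 rising more steeply on a log plot. Since PC-3M lesions are osteolytic, the faster-growing deposits should erode enough bone to show on X-ray sooner, after their luminescence appears. Weekly films may blur a lead of only a few days, and controls may eventually reach a similar lesion count.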